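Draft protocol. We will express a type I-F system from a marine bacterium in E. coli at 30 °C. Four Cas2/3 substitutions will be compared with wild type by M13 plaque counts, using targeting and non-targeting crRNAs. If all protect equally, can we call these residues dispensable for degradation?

Comments. One component is altered, but only the end result is scored. Anything else producing that result can hide the damage, much as cells with a weakened kinase grow normally, probably by relying on another kinase.

Here Cascade binding might stop the phage, making essential residues seem dispensable. The non-targeting control removes binding and degradation together, so it cannot separate them.

In one type I-F1 system, Cascade suppresses M13 without Cas2/3. Yours may too, so equal protection would not yet justify your conclusion.

1. Test the targeting crRNA alone, with Cas2/3, with Cascade and with both.
2. If Cascade suffices, switch to transformation with multicopy target and non-target plasmids, in three independent experiments.
3. Calculate non-target over target colonies per microgram, crediting Cas2/3 only with interference beyond Cascade alone, which may itself reduce colonies.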